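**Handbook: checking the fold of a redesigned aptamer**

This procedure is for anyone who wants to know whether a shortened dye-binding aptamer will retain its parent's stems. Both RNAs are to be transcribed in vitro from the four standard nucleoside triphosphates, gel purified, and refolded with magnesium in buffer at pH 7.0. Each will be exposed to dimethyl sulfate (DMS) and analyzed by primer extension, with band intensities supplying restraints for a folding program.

1. Confirm the RNA's source, because it determines which bands need attention. In RNA probed inside human cells, reproducible uridine stops can coincide with pseudouridines. Results differ between labs, so those stops should be retained and checked with the carbodiimide CMCT, against no-CMCT and unmodified transcript controls. These aptamers are made from standard nucleotides and have no pseudouridine to find, so they need no such mapping.

2. Keep the reaction well buffered at pH 7.0. Ordinary G and U react under alkaline conditions, but contribute little near neutrality.

3. Run an untreated sample and a sequencing ladder for each RNA. The first reveals stops that occur without DMS, and the second assigns bands to positions.

4. Subtract the background and normalize each lane, so that loading differences are not mistaken for changes in pairing.

5. Mask G and U as usual, since A and C carry the pairing information under these conditions. Fold both aptamers with those restraints, and accept the shortened design if its profile supports the parent's stems.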